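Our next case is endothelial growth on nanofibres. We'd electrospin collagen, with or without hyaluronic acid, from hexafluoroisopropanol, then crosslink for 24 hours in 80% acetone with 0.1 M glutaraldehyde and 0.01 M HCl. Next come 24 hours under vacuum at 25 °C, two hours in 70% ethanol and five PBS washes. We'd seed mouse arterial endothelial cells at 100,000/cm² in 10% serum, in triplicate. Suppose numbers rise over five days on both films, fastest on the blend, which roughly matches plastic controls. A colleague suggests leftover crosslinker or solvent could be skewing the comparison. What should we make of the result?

Let's start with what this crosslinking recipe assumes. Acidic glutaraldehyde in acetone suits hydroxyl-rich polymers such as hyaluronic acid, and the cleanup relies on unreacted chemicals escaping easily. Collagen differs in having amines, which can hold glutaraldehyde with one end still reactive, and it binds hexafluoroisopropanol quite well. So our two films could retain different residues.

Can the free chemicals get out? We have very thin fibres in a porous mat, which gives short diffusion paths. Both solvents are volatile and water-miscible, and a day in aqueous acetone already extracts the spinning solvent before the vacuum, ethanol and five washes. Little solvent or free glutaraldehyde should survive.

Bound aldehydes are the better objection, since we haven't quenched them. To explain the ranking, though, they would have to suppress growth on collagen for days while sparing a blend that also contains collagen and received identical treatment. Serum amines will cap many accessible aldehydes, and substantial toxicity should show as poor attachment or falling numbers. Instead, both populations expand and the blend keeps pace with plastic. A slight effect on collagen remains possible, but nothing here points to it as the main cause.

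We should therefore take the result as it stands: both films support endothelial growth, and the blend does better as prepared, roughly matching plastic. Leftover crosslinker or solvent is unlikely to be skewing that comparison materially. The advantage belongs to the blend as a material, since hyaluronic acid can change hydration, stiffness and fibre structure as well as cell signalling.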